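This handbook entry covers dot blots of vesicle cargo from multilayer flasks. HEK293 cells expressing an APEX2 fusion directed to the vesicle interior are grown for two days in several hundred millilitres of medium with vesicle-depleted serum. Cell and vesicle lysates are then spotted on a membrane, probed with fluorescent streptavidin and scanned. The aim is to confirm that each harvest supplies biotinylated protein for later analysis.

1. Pellet the vesicles before labelling, using clarification, roughly tenfold ultrafiltration and polymer precipitation. Dosing the flask can label cells while leaving vesicles blank, probably through dilution, and later concentration cannot compensate.
2. Treat the intact pellet separately with 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Pipette gently to avoid losses.
3. Quench and wash before lysis so that labelling cannot continue in the lysate.
4. Spot a no-peroxide pellet lysate alongside, because supporting evidence is limited and cell signal cannot confirm vesicle labelling.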